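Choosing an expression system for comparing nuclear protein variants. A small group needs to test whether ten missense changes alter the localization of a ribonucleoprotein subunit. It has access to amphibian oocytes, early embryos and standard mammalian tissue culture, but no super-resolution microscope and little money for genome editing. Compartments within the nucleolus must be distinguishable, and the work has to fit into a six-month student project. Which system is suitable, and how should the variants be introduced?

I would use stage V to VI Xenopus oocytes and inject mRNA encoding fluorescently tagged variants, provided the wild type localizes there. Each nucleus contains hundreds of nucleoli, many several microns across or larger, so an ordinary confocal resolves their three compartments. Expression takes a day or two and requires no editing.

Those nucleoli are already assembled, however, and a stable core subunit may fail to accumulate, probably because its binding sites are filled and rarely vacated. If yours is one, pilot embryos alongside oocytes, and for dyskerin start with embryos. Try 100 to 500 pg at the one- or two-cell stage and image after gastrulation, checking that you can resolve compartments in their much smaller nucleoli.

Put the wild type in a vector such as pCS2+ with monomeric GFP, and test a tag at each end before making the ten changes by site-directed mutagenesis. Sequence the constructs, transcribe capped mRNA, and inject about 20 oocytes each. Titrate the wild type over roughly 1 to 20 ng and use the lowest clear dose, because excess protein can saturate its partners and mimic mislocalization. Coinject red-tagged fibrillarin to mark the dense fibrillar component, or NPM1 for the granular component.

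After 24 to 48 hours at 18 °C, isolate the nuclei under mineral oil and image nucleoli near the coverslip. Measure enrichment in each compartment relative to nucleoplasm, and check protein levels by western blot so that instability is not mistaken for failed targeting. Use three frogs, include wild type and ideally a known mislocalizing mutant in each batch, and treat frogs, rather than individual nucleoli, as your biological replicates.

Allow two months for cloning, dissection practice and the pilot, two for the screen, and two for confirmation and writing. The endogenous protein remains present, so normal localization will not establish normal function.

Transient transfection of HeLa or U2OS cells is the better choice if neither oocytes nor embryos give a clear wild-type pattern by week six. It is also preferable if nobody can teach injection. Confocal imaging there separates fibrillar from granular regions, although finer detail is marginal. In either case, I would confirm the two or three most interesting variants in mammalian cells.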